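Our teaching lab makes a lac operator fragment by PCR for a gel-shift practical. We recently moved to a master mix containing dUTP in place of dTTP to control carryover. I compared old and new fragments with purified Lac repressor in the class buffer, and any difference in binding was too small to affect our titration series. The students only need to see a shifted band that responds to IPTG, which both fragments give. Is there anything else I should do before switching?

Go ahead and switch. Similar binding to uracil and thymine DNA needs further investigation when someone uses it to argue that a methyl is not recognized, because a rearranged complex might make up the lost energy. Your practical only requires an IPTG-responsive shift, and you have tested that directly. Any compensation is already included in the binding you observed.

Prepare the class batch, keep it away from uracil-DNA glycosylase, and run your usual lanes with DNA alone, repressor, and repressor plus IPTG. Note the substitution in the handout.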